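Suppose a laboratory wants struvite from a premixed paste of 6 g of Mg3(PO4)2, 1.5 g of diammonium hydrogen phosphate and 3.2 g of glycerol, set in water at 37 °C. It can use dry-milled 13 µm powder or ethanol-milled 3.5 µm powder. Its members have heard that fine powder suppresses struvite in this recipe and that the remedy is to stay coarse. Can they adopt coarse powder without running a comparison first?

Yes. Diffraction divides the set paste mainly among three phases, so their fractions obey this balance:

struvite ≈ 1 − residual powder − dittmarite.

Finer milling can therefore add struvite only by shrinking the sum of the other two. In this recipe, going from 13 µm to 3.5 µm leaves the residual fraction no smaller and roughly triples dittmarite. Struvite must fall, and about nine tenths of it is lost at three days. Coarse powder also takes less milling and under half the injection force. Use the 13 µm powder.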